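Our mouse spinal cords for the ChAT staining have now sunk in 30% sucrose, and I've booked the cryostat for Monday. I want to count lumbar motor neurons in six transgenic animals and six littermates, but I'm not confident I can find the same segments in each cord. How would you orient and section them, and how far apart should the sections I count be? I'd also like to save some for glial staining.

I'd cut serial transverse sections at 30 µm through the lumbar enlargement and count every tenth section within L3 to L5, matching levels by anatomy afterwards.

1. Find the widest part of the enlargement and take about 3 mm either side. If roots remain attached, use them to help identify segments.
2. Embed upright in OCT with the rostral end towards the cutting face, freeze on dry ice and store sealed at minus 80 °C. On Monday, allow 30 minutes to equilibrate at minus 20 °C.
3. Collect onto charged slides in ten rotating series, recording any lost sections. Each series then samples every 300 µm in order. Free-floating staining improves antibody penetration, but needs individual wells to preserve that order.
4. Nissl-stain one series and match it to a mouse spinal cord atlas. The lateral ventral horn bulges through L4 and L5, then shrinks sharply in L6. Use grey matter shape, since neuron numbers may differ with genotype.
5. Stain one series for ChAT, aiming for eight to ten matched sections. Blind to genotype, count ventral horn cells with a visible nucleus, and average per horn for each animal. Add a second series if you fall short.
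6. Keep adjacent series at minus 80 °C for GFAP and Iba1.

Practise on a spare cord if possible, and include both genotypes in every staining batch.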